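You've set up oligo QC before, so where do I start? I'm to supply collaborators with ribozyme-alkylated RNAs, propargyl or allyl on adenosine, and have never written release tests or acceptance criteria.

Start by asking what your collaborators' experiments can tolerate, then write a one-page specification. My provisional criteria would be:

- Intact mass matches within 1 Da for short RNAs, with propargyl adding 38.02 Da and allyl 40.03 Da. N3 adducts ring-open and deformylate, so after denaturing gel purification expect +28.03 for propargyl (still clickable) and allow +40.03, +58.04 and +30.05 for allyl. Check that collaborators can use an opened base.
- Purity is at least 90% by HPLC or denaturing PAGE, with no detectable ribozyme.
- At least 90% is alkylated by HPLC or LC-MS, counting all accepted forms.
- The amount by A260 is within 10% of the label.

Map the site once per construct by RNase digestion and MS/MS. For N1 adducts, also check nucleoside retention times, because rearrangement to N6 leaves the mass unchanged. Add a test click for propargyl batches.

Ship with a results sheet, retain an aliquot at −80 °C, and revisit the limits after five batches.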